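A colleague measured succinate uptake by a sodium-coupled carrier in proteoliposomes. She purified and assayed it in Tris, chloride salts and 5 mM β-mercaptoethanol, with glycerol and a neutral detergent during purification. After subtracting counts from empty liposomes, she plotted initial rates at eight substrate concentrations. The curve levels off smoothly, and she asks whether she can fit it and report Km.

She can go ahead. A buffer can distort such measurements when it contains a millimolar additive that shares the substrate's binding groups. TCEP, for example, has three carboxylates and can silence a dicarboxylate carrier despite its bulk. Her reductant is β-mercaptoethanol, which has none, and nothing else in her buffers resembles succinate. She should fit the corrected rates to v = Vmax × S/(Km + S), where S is the succinate concentration, inspect the residuals, and report Km with its confidence interval, the pH and the sodium concentration.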